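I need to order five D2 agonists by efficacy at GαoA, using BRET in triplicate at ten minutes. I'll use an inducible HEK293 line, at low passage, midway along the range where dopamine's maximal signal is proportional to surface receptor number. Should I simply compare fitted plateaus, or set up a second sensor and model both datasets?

Plateaus from a downstream signal mislead when that signal runs out of room before its input does. With spare receptors, GαoA BRET can show very weak D2 agonists at dopamine's full height. Labs differ on this, so it's something to check for each expression system.

For mine, the proportionality already answers it. Halving the receptors would halve even dopamine's response, so none are spare and the sensor isn't at its limit. An agonist that activates each receptor less effectively must give a lower plateau, and a second sensor isn't needed. I'll run full GαoA curves at the planned induction, leave the maxima free in the fit, and rank them against dopamine.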